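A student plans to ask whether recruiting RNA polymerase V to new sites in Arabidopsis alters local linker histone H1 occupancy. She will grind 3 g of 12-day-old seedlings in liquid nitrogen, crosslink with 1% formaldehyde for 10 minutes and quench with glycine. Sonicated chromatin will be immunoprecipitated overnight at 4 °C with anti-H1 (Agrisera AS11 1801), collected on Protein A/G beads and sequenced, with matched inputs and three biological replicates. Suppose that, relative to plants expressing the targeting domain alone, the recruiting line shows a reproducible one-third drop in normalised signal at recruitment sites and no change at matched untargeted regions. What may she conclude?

Let's write down what we are comparing: H1 recovery relative to input, at the same sequences, in two lines that both carry the targeting domain. Binding by that domain and sequence-dependent biases are therefore largely shared. What else could differ?

First, recruitment might change how the local chromatin fragments or crosslinks. Matched inputs account for much of any difference in DNA release, although they cannot correct for crosslinking efficiency or a hidden epitope. For that to explain our result, recruitment would have to make a third of the H1 undetectable while leaving it bound. H1 is lysine-rich and readily fixed to chromatin, and a polyclonal antibody is fairly hard to mask, so reduced occupancy is the likelier explanation.

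Second, sequencing gives us a relative signal, so would normalisation really cancel between the lines? The recruitment sites should hold only a small share of total H1, and a scaling error would move the matched untargeted regions too. They stay level. We could miss a uniform genome-wide change, but that would not create a drop specific to the targets.

Third, H1 sits on nucleosomes, so we might be seeing fewer nucleosomes rather than less H1 on each. That is plausible where a polymerase and its associated remodellers arrive. Either way there is less H1 on that DNA, which is what she asked. An H3 ChIP would distinguish the two routes.

She may conclude that targeting the Pol V recruitment machinery lowers local H1 occupancy, by roughly a third in ChIP signal relative to the control, averaged over seedling cells and the H1 variants the antibody recognises. She has not shown that Pol V itself displaces H1, since the recruiting protein, transcription, DNA methylation or remodelling could mediate the effect. Repeating the comparison in an nrpe1 background would test whether Pol V is required.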